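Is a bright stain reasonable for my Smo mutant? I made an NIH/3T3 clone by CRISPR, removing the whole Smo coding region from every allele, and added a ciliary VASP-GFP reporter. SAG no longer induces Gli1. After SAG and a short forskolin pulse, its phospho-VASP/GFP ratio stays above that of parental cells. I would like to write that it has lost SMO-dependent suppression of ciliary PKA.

Rejecting this result because some inactive SMO mutants still suppress the reporter would be a mistake. That concern arises when an altered SMO protein is present in the cilium. W622A/R632A/R633A, for example, can lower phospho-VASP while failing to induce Gli1, so its transcription does not predict its stain. Reports on that behavior differ among labs, and anyone using such a point mutant should check both readouts in their own cells.

Your clone has no Smo coding region. There is no protein for SAG to activate and none to retain an inhibitory function, so a high ratio and absent Gli1 induction are just what you should expect.

Go ahead with the ordinary comparison. Subtract local background in both channels, divide ciliary phospho-VASP by GFP, and compare biological replicate means with and without SAG. Use a forskolin dose that gives an intermediate, H89-sensitive response. As with any knockout clone, restoring wild-type SMO will address clonal effects. Your sentence is a fair reading of the data.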